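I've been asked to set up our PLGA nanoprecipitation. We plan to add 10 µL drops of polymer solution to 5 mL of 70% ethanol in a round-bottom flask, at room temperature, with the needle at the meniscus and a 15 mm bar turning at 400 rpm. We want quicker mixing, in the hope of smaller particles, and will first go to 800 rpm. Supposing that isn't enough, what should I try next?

My instinct is to find a faster stirrer, but that would again change only how the bulk moves, leaving untouched how the feed gets into it. A current can only distribute what reaches it. Liquid set gently on a surface probably lingers there, whereas liquid arriving with some speed can plunge into the flow.

With my needle at the meniscus, the drop has no fall at all. I could end up deciding that this flask can't mix any faster, when much of the delay comes from where I clamped the needle.

So I'll try height next. In this geometry, at 400–800 rpm, a 3.5 cm fall shortens mixing about five- to eightfold, while doubling the speed gives three- to fivefold. At 200 rpm the fall doesn't help, so I have to vary the two together.

I'll cross 0, 1.75 and 3.5 cm above the liquid with 200, 400 and 800 rpm. For each pair I'll add a drop of equivalent base to acidified methyl red and thymol blue, film at 240 frames per second, and time 95% mixing, at least four times. Polymer solution may behave differently, and the fastest setting may cost material, so I'll choose among the promising pairs by PLGA size, polydispersity and yield.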